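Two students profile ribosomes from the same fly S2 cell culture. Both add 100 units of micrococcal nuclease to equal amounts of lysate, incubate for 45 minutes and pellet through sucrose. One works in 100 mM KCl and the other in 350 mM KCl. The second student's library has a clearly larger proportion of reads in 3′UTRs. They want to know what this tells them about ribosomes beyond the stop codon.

**Question 1. Shouldn't the saltier buffer have stripped away non-translating complexes and lowered the proportion?**

No. The 3′UTR fragments resist salt, yet nuclease destroys them more easily than coding footprints. Their share therefore tends to be higher at 350 mM and to drop with stronger digestion. Salt belongs among the digestion variables, possibly because it slows the enzyme.

**Question 2. How should the students test that explanation?**

They should aliquot one lysate, titrate the nuclease at both salt concentrations, and divide 3′UTR reads by total mRNA reads for each tube. Identical units do not guarantee identical cutting, so they must pair tubes by gradient profile, footprint length and 18S rRNA read share. If the gap closes in those pairs, enzyme activity is the likely cause. This check matters because the effect has not been consistent across laboratories.

**Question 3. Does surviving high salt show that these ribosomes are translating?**

It does not. Post-termination ribosomes or RNA bound to ribosome surfaces could also give the signal. Short fragments whose density fades gradually past downstream stop codons would argue against readthrough.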